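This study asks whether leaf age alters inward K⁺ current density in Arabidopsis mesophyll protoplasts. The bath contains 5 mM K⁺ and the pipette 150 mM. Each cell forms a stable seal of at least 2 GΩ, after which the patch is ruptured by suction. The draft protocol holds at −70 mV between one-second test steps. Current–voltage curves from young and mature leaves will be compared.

We will keep the −70 mV hold. Negative holding becomes a concern when leaf protoplasts enter whole-cell mode before a gigaseal has formed. Inward current then often grows until the cell is lost, which is the reason to rest such cells at 0 mV. Our cells have stable gigaseals before deliberate rupture, so that condition is absent.

We will apply routine access and stability checks, correct voltages for the junction potential, and divide steady-state currents by capacitance. Leaf ages will be compared with the plant as the unit of replication.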